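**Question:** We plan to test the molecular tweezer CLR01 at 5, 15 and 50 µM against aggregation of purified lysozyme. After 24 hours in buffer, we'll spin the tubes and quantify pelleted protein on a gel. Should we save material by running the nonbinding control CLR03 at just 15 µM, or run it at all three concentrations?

**Best answer:** Interference with a fluorescent dye is the standard worry in aggregation assays, but you're measuring pellets.

Your comparison does assume that the control won't lower the outcome and disguise a real reduction. In narcoleptic mice, merely implanting a brainstem cannula and infusing vehicle can nearly erase the arrests that a drug is meant to suppress.

CLR03 can mask inhibition by harming cells. In serum-free human fibroblasts, it cuts 24-hour viability above 16.7 µM, whereas CLR01 is tolerated at 50 µM, so matched comparisons there must stay low. That problem requires a signal that depends on living cells, and your tubes contain none.

Take the second option. Run CLR03 at 5, 15 and 50 µM beside your ordinary vehicle tubes, and compare equal concentrations throughout.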